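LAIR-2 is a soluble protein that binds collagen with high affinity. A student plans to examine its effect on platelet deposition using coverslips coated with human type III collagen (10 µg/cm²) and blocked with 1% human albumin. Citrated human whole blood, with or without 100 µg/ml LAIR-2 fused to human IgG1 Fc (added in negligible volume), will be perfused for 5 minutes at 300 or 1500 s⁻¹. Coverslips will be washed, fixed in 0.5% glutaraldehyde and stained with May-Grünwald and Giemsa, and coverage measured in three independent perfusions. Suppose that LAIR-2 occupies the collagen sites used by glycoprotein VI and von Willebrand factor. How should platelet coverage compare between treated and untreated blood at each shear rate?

Platelet deposition on collagen depends on capture followed by activation. Plasma von Willebrand factor binds collagen and tethers passing platelets through glycoprotein Ib, a step that becomes essential at high shear. Glycoprotein VI then signals activation, which strengthens integrin-mediated adhesion and drives aggregate growth. At low shear, platelets can engage collagen directly, but stable deposition still relies heavily on glycoprotein VI.

Could the Fc tag or the extra protein affect deposition independently? Plasma already contains roughly 10 mg/ml IgG, much of it IgG1, and about 70 mg/ml total protein. Adding 100 µg/ml of fusion protein is only about 1% of the existing IgG and a far smaller share of the total. Fc clustered on the collagen could engage platelet FcγRIIa, but it would compete with that plasma IgG and would tend to promote activation, so it would not explain a loss of platelets. Neither consideration changes the prediction.

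Coverage should be markedly lower in treated blood at both shear rates, while untreated blood leaves adherent platelets and aggregates. At 300 s⁻¹, the reduction mainly reflects lost glycoprotein VI signalling, although some single platelets may still attach through integrin α2β1. At 1500 s⁻¹, blocking von Willebrand factor binding also removes the initial capture step, so inhibition should be at least as strong and the surface should be nearly bare.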